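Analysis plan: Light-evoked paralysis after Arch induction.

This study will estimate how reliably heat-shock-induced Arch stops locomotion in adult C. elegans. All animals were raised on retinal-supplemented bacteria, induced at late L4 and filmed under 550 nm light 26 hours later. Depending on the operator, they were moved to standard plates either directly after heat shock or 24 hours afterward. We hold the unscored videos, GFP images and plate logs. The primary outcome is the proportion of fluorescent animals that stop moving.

We will split animals by transfer time and estimate reliability from the 24-hour group, whose loaded Arch should stay functional for another day. Pooling would understate reliability. Animals moved immediately should show essentially no paralysis despite normal fluorescence, because free retinal apparently becomes limiting within about 6 hours and Arch requires about 12 to act fully. Since support for this timing is limited, we will repeat the immediate transfer alongside continuous-retinal and never-retinal controls, refeed at 24 hours, and retest 3 hours later. Restored paralysis will indicate missing cofactor.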